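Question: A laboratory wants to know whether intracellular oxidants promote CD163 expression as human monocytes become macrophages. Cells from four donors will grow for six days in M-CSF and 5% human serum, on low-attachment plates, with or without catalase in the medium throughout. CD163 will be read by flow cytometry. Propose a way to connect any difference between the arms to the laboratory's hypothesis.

Model answer: The intervention is both indirect and long, since it acts on the cells' surroundings for days. When a regulated product is continually withdrawn, the producer may compensate, or even overcompensate. The treatment therefore doesn't establish which way the internal level has moved.

Catalase withdraws peroxide from the medium, and the developing macrophages are the producers. Should they overcompensate, a fall in CD163 would be read as showing that oxidants promote expression, when they actually suppress it.

There is reason to suspect this. When monocytes become dendritic cells with catalase present, external H₂O₂ declines by around a third while the internal oxidant signal can climb by around 60%, apparently through increased production. Macrophages may differ, so the design must determine the direction.

Measure both compartments in each culture, on day one and at harvest. Use Amplex UltraRed with peroxidase for the supernatant, and background-subtracted median CellROX fluorescence for the cells, comparing arms within donors. Brighter cells with lower medium peroxide would not mean that scavenging had failed.

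Then cross the two arms with vehicle, MitoQ and DPI, giving six conditions. Use 20 nM MitoQ and 10 µM DPI as reference doses, adjusting them until fluorescence falls and viability holds. If they copy or deepen catalase's effect on CD163, oxidant loss is the likely explanation. If they undo it, the evidence favours a gain in intracellular oxidants.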